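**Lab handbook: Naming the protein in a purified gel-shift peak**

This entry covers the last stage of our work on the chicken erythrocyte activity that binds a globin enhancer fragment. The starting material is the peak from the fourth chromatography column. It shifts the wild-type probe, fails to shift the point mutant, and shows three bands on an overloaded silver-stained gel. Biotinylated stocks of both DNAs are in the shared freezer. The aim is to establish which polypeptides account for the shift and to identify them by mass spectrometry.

Use an ordinary parallel pull-down. In complex fractions, nonspecific binders can bury a factor while some of it leaks into the control, and each supernatant then needs a second binding on fresh beads of the opposite kind. A peak with three bands has no such background, and another round would only cost material.

1. Adjust the peak to gel-shift salt with minimal poly(dI-dC), because nearly pure protein needs little competitor.
2. Split it between equally loaded wild-type and mutant beads, so that sequence is the only difference.
3. Mix for an hour in the cold and assay the supernatants, since loss of activity on wild-type beads indicates capture.
4. Apply identical washes and salt steps up to 1 M KCl, because tight binders elute late.
5. Run the active eluate beside its control and submit the enriched bands. Keep any that appear faintly in the control, as specific factors also bind other DNA weakly.
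6. Express the identified proteins and assay them individually and combined, because binding may require more than one subunit.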